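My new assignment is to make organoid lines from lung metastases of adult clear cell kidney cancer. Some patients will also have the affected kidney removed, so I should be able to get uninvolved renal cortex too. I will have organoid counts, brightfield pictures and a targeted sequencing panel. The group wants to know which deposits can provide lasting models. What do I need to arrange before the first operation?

The medium is the main decision. Reaching for our rich kidney mix would be easy, but good growth in it needn't be tumour growth. For common adult primary renal cell carcinomas, the pattern is known: almost all need EGF, and they form organoids without R-spondin1 or A83-01, whereas normal kidney grows less well if either goes. Including them costs more and risks favouring normal cells. Metastases need their requirements checked, so I'll build that into the first specimens.

First, I'll ask pathology for a tumour-rich piece and reserve part for sequencing. I need a marker confirmed in that deposit, probably a VHL mutation or 3p loss.

Next, I'll digest with 10 µM Y-27632, keep it on through day 7, and seed 20,000 cells in each 40 µL dome of more than 75% Matrigel. One set gets rich medium. The others each lose one factor, covering EGF, R-spondin1, A83-01, Noggin, FGF10 and SB202190.

Normal cultures get the same series alongside, since tumour wells alone can't tell me whether a withdrawal is selective. I'll use the cortex and also request a rim of uninvolved lung, because any normal epithelium in these deposits would come from there.

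At two weeks I'll compare numbers and shapes with the rich controls. Shape matters, as some clear cell lines turn hollow and cystic without SB202190. I'll then combine the tolerated omissions and carry those cultures through several passages, splitting 1:2 to 1:3 every two to three weeks.

At passage two or three I'll compare the marker's level with the deposit's. Agreement won't prove purity, since the deposit contains non-tumour cells too. A decline would suggest normal overgrowth, and my first attempt at rescue would be picking and genotyping single organoids.

If growth and marker both hold with EGF but no R-spondin1 or A83-01, that becomes our derivation medium. If the metastases need one of them, I'll put that one back.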